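Dear student,

Seeing that one strong DNA nick adds gene copies in yeast, you might conclude that a strong nick on each side of the repeats must be best. A strong nick with a weaker partner can do better, possibly because two breaks at once prevent useful repair. More generally, the most powerful setting may lie past the most productive one.

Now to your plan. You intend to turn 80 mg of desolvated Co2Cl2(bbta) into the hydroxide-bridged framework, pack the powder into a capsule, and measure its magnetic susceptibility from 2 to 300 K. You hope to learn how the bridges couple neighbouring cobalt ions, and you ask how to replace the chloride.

You too are choosing a strength for a step that must leave its substrate in working order. Too much can turn alteration into destruction. Hydroxide is your nick, and the intact framework your repaired chromosome, though the chemistry is unrelated. KOH, despite its published precedent, can give significant Co(OH)2, probably by drawing cobalt out of the framework. That impurity is magnetic, so you could credit its behaviour to your bridges.

Please use 1 M aqueous ammonia, which holds only about 4 mM hydroxide but replenishes it. Give the powder three room-temperature soaks of 24 hours, each in a fresh 80 mL, and then three days of water washes. Labs disagree about the impurity, so before loading the capsule, check the diffraction pattern, residual chlorine, and carbon and nitrogen content.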